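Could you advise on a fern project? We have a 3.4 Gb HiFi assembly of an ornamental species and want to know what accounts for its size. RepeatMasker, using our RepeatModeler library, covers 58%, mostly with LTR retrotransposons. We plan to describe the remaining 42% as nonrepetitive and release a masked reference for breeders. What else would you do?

Search that 42% before calling it nonrepetitive. Your tools handle dispersed elements and short repeated units, but can overlook most of the sequence in long tandem arrays.

1. Replace interspersed repeats with Ns in a spare copy, so that only the remainder is searched.
2. Process its scaffolds with Tandem Repeats Finder, using `2 7 7 80 10 50 500 -d -h -l 10`. Move to a maximum period of 2000 if a test chromosome gains appreciably.
3. Collapse overlapping hits in zero-based BED format and combine them with the RepeatMasker intervals, counting each base once. Divide by 3.4 Gb, and show the tandem addition separately.
4. Softmask the original with those combined intervals for the breeders.
5. Annotate independently with HiTE and present the LTR share as a range. Class estimates depend on the pipeline even where interspersed totals coincide.

I have no good basis for predicting the gain in your fern. Self dot plots of whatever stays unmasked will help show whether arrays still remain.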